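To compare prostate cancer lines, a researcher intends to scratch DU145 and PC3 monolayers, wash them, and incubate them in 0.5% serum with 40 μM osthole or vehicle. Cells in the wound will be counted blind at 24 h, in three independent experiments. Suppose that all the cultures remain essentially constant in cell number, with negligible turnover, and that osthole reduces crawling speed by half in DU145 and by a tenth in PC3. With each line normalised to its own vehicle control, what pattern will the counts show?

Osthole will lower the wound count much more in DU145 than in PC3. As a rough expectation, treated DU145 will give about 50% of its vehicle count and treated PC3 about 90%.

The number of cells in a scratch depends on how many crawl in, how many are added by division and how many are lost. With a drug at 40 μM, it is natural to ask whether killing or slower division could reduce the count and pass for an effect on motility. That would require treated and control cultures to differ appreciably in cell production or loss over the 24 hours. Here, cell numbers stay constant in every culture and turnover is negligible, so there is essentially no division to suppress and no death being hidden by replacement. The counts therefore reflect movement.

Washing removes the cells dislodged by scratching, so those found in the wound have entered from its edges. For scratches of similar width that are still open at 24 hours, the number entering is approximately proportional to how far the edges advance. Halving the speed of DU145 cells roughly halves that distance, while PC3 cells still cover about nine tenths of their usual distance. The percentages are approximate because cell spreading and directional persistence also influence entry.

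Normalising each line to its own vehicle control accounts for differences in baseline speed and cell size, so the comparison shows relative sensitivity to osthole even if the raw counts differ considerably between lines. Blind counting keeps expectations from influencing the scores.

Across three independent experiments, the DU145 reduction should be clear. The PC3 reduction is similar in size to ordinary scratch assay variation and may not reach statistical significance. The expected pattern is strong inhibition of migration in DU145 and slight inhibition in PC3.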